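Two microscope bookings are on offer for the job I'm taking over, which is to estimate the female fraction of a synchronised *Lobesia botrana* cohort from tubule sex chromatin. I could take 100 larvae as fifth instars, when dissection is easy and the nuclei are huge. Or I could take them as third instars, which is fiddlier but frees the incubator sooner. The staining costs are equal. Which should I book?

The attraction of waiting rests on an assumption that more material gives more signal. But when a signal depends on how material is packed, it can dwindle even as the amount rises. If no signal is itself taken as an answer, the loss goes unnoticed.

The material here is W chromosome copies, and I see them only when they form a compact body. Females in which they don't would enter my tally as males, pulling the estimate down.

Which stages are affected has to be learned species by species. For *L. botrana*, the body is clear in third instars, tiny or absent in those huge fifth-instar nuclei, and in pieces in adults. The easier dissection would give me negatives that I couldn't call male, however well they stained.

I'll take the earlier booking. The tubules get a brief Carnoy fixation and 1.5% lactic acetic orcein, and I'll read many oval nuclei per larva beside independently sexed third-instar controls. If the date slips and the cohort reaches the fifth instar, I'll sex it by testes and ovaries instead.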